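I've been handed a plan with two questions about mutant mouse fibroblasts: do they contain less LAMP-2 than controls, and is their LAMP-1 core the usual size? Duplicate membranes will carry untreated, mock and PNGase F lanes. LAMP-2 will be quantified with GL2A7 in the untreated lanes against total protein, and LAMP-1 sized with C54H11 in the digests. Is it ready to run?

I pause at processing a target before detection, since removing the feature that a detector needs makes the target seem to vanish. GL2A7 can go blank after PNGase F instead of showing the LAMP-2 core, probably because its epitope depends on glycosylation. Labs differ on this, so anyone sizing that core should first validate their antibody on a digest.

For that to mislead me, though, one of my answers would have to come from GL2A7 in a digested lane. Neither does. My LAMP-2 numbers come from untreated lysate, where the clone works, and C54H11 detects digested mouse LAMP-1.

I'll run the plan as written, size LAMP-1 from its digests, and normalise untreated LAMP-2 to total protein. The digested GL2A7 lanes may well be empty without changing either answer.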